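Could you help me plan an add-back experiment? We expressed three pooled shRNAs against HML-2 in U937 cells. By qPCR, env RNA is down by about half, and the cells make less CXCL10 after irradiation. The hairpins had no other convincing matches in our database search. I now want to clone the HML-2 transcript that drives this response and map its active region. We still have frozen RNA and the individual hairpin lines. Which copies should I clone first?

Before cloning, find out whether HML-2 is the only endogenous retrovirus family that went down. Distant families can fall too, possibly because losing one source of double-stranded RNA weakens the interferon or NF-κB signaling that drives their promoters. Your search cannot detect that, and you could spend months mapping a minor contributor. Evidence for this spread is limited, but your own cells can tell you whether it applies.

Pick about five other families expressed in U937, including some with no hairpin match. Cluster each family's aligned copies and design primers in conserved stretches, making sure they cannot amplify HML-2. Assay them alongside env in each hairpin line, with and without irradiation, and include no-reverse-transcriptase wells. Calculate the fraction remaining as 2^(−ΔΔCt), using reference genes and your non-targeting line.

If the confidence intervals exclude a meaningful loss, proceed with the most highly expressed HML-2 copies. If other families drop, your CXCL10 result reflects a reduction in several families. In that case, immunoprecipitate double-stranded RNA, measure each affected family against input, and let that guide your cloning list.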